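Dear student,

Anyone building a light-switched RNA editor would expect darkness to mean no editing. But light only brings the enzyme to its target. The enzyme itself is always active, and when abundant it edits the reporter without being brought there.

Cell biologists likewise count on the immortalising protein large T to silence p53, which responds to DNA damage. Yet severe, lasting damage still switches on p53's target genes, probably because the restrained protein is still there to be roused. In both cases, something weakened is taken for something absent. Now consider your plan.

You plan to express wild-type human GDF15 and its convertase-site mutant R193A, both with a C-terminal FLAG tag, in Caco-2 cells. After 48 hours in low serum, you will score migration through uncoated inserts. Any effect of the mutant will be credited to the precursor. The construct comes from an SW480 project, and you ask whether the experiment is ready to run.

Your mutation is a zero that nobody has measured in these cells. Like darkness or large T, it obstructs one route while leaving the machinery in place, here the proteases and the rest of their substrate. Any mature GDF15 that forms could drive migration, and you would credit the precursor.

Indeed, R193A resists processing in SW480 but still yields mature-sized protein in Caco-2, although the evidence is limited to blots. A second convertase motif at residues 209–212 may be responsible. So scan the whole precursor for arginines separated by two residues. Then blot reduced medium from both lines carrying empty vector, wild type or mutant. Look for precursor at 35–40 kDa and mature protein at 12–15 kDa, and unless the latter is negligible, change the line or construct.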